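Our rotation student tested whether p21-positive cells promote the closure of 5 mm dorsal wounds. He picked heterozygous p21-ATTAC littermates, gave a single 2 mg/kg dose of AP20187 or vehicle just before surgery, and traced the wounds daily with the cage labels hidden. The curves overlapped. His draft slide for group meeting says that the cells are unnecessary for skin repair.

The result is inconclusive, and transgene dosage is the first suspect. One copy probably makes too little caspase for this dose. He should intercross the mice, identify homozygotes by genomic qPCR, and rerun both genotypes with vehicle controls. His timing should stay, because wound edges begin making p21 from stored mRNA at around 90 minutes. Days 1–3 should be the main comparison. Evidence here is sparse and conflicting, so he must check killing himself by staining for p21 protein at 24 hours and counting the dermis separately.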